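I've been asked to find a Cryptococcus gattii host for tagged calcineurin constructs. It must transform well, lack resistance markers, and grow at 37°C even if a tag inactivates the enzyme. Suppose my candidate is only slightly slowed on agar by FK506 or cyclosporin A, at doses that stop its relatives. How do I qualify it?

Two results, but possibly one weak point. Tests that can fail together agree whether they're right or wrong. In flies, RNA interference and somatic CRISPR can both sicken animals that manage well without the gene, possibly because different artifacts look alike.

My drugs use different binding proteins, yet both must accumulate inside this strain. If neither inhibits fully, I'll choose a host that needs calcineurin after all.

So I should expect deletion to hurt more than either drug. I'll make two independent catalytic-subunit deletions and spot fivefold dilutions beside the parent at 24°C and 37°C for 48 hours. A mutant's advantage on agar can vanish in liquid, so the host qualifies only if its mutants also grow in triplicate shaken cultures, followed for up to 96 hours.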